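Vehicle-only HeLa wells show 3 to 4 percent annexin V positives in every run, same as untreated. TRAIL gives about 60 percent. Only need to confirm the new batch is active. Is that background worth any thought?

No, 3 to 4 percent is normal for healthy HeLa cultures, which always contain a few dying cells and pick up a little membrane damage during harvesting. Vehicle matches untreated, the baseline is steady between runs, and TRAIL takes it to about 60 percent, so the new batch is clearly active.

Record the lot number, dose, incubation time and both percentages as a reference for the next batch. Store the TRAIL in single-use aliquots at the supplier's recommended temperature, since repeated freezing and thawing costs activity, and go ahead with your experiments.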